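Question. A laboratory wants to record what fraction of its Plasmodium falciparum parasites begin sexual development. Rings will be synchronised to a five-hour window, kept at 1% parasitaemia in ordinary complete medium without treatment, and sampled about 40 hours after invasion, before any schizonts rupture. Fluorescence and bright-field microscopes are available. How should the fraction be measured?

Model answer. Multiplying asexual parasites could dilute the count, but sampling precedes rupture.

At this age gametocytes are hard to recognise by shape, so an early marker must speak for them. Early signs mislead when something intervenes before the outcome, as when well-formed channels in a water-softening plastic lose much of their depth during soaking and sealing. In parasites, a dihydroartemisinin pulse on rings can raise the fraction carrying the gametocyte protein Pfs16 within that cycle without detectably adding gametocytes, possibly by switching on a few genes alone.

That separation of marker from development needs a perturbation, and these cultures receive none. In untreated parasites, Pfs16 is an established marker of the earliest gametocytes, which are exactly what the laboratory wants counted.

Fix the smears, stain for Pfs16 with a nuclear counterstain, and report positive parasites as a percentage of all parasites.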